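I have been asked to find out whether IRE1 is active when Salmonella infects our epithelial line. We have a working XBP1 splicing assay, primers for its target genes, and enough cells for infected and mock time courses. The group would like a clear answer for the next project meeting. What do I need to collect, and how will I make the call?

RNA alone could leave me without an answer. In these infections, IRE1 can be phosphorylated and pass a signal to JNK even though splicing and XBP1 targets sit at baseline. Reports vary from lab to lab, so I must find out whether our line does this. I'll keep the splicing assay and freeze protein at every harvest.

First, I'll sample infected and mock wells at about 1, 4, 8 and 20 hours, in three independent experiments. I mustn't skip the first hour, since phosphorylation can rise early and then decline. Tunicamycin at 2 µg/ml for 6 hours will be my positive control.

Next, I'll probe for phospho-IRE1 (Abcam ab48187) and total IRE1 (Cell Signaling 3294), each at 1:1000. Their ratio gets its own column beside splicing. This is the addition most likely to change my answer.

If only phosphorylation goes up, I still won't have shown cleavage or signalling. I'll transfect IRE1 siRNAs 48 hours before infection, at 5 nM pooled or 50 nM individually, to verify the band and test phospho-JNK and E2F1 loss.

Then I'll compare the kinase inhibitor KIRA6 (0.5 µM for 24 hours beforehand and throughout infection) with the RNase inhibitor 4µ8C (50 µM for 1 hour beforehand, then 25 µM). Using 4µ8C alone could miss IRE1's role in E2F1 loss. KIRA6 also reduces infection, so I'll read it together with the knockdown.

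To explore any mismatch, I'll blot the XBP1 ligase RTCB (Proteintech 19809-1-AP, 1:1000). I'll blame it only if it drops and putting it back restores splicing, because cleavage might simply be faint or fleeting.

If both readouts rise, we can rely on splicing under these conditions. If neither does and the controls work, I'll say that activation was undetectable. Flat splicing without usable blots leaves the question open. If phosphorylation rises alone, I'll present it and any IRE1-dependent signalling separately from the splicing result.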